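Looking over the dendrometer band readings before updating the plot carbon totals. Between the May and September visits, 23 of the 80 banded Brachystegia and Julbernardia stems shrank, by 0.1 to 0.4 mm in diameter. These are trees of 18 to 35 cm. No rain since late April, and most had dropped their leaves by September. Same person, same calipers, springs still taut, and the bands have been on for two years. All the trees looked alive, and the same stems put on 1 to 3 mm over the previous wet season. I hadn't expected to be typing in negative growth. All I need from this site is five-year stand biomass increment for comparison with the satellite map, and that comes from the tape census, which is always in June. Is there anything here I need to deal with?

No, this is normal dry-season shrinkage. Bark and outer wood lose water, and 0.1 to 0.4 mm is unremarkable for leafless miombo trees of that size. They should swell again with the rains.

Enter the negative readings as measured, since zeroing or dropping them would bias band growth upwards, and note that they span the dry season. Your five-year increment comes from June-to-June tape measurements, so the seasonal effect largely cancels, and what remains is small beside five years of growth. Go ahead and update the carbon totals from the census with no correction.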